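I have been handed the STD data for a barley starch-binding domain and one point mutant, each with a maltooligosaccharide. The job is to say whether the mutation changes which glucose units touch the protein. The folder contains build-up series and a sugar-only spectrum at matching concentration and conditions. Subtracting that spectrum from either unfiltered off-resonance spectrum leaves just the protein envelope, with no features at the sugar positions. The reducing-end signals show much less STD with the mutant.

I should make the usual normalized maps for both proteins and compare them directly.

My one hesitation over a residue losing STD would be exchange broadening. If the mutant had smeared out the reducing-end lines, that unit could still be in the site while appearing silent. I would then have to drop the percentages and count the broadening as probable involvement. But the free sugar spectrum cancels cleanly against both mixtures. A line that had widened or lost height would have left a residual, so that problem is absent.

I will calculate (I_off − I_on)/I_off for each resolved proton at each saturation time, fit the initial slopes, and scale them to the largest slope for each protein. Overlapping signals from the middle glucose units will be reported as a group.

If the reducing end is still lower after scaling, I will report that it contributes less to the mutant's contact pattern. If it has no measurable effect, I will write "no contact detected." No extra NMR experiments are needed for this question.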